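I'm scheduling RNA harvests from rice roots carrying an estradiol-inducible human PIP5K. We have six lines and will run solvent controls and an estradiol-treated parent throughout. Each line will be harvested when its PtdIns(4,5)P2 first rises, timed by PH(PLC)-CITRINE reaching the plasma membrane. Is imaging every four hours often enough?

Estradiol's own effects are the usual worry, but your treated parent covers those. I'm more concerned that your clock starts on a response to the change, one step removed from it. Such responses have their own requirements and may never come. T cells can recognise normal cells yet make almost no TNFα cytokine, probably because that takes stronger stimulation.

Waiting for recruitment could likewise make you harvest late or abandon good lines. In Arabidopsis roots, this sensor can stay cytosolic for two days despite a huge kinase-driven increase. Nobody knows why, and rice needs checking.

Set the schedule from a ³²P-labelling time course instead. Measure PtdInsP2 and PtdInsP in all six lines and the parent, induced and mock, in triplicate. Keep lines whose product rises as substrate falls, and harvest at the earliest reproducible rise. Use the confocal for corroboration, looking for a PtdIns4P sensor to leave the membrane.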